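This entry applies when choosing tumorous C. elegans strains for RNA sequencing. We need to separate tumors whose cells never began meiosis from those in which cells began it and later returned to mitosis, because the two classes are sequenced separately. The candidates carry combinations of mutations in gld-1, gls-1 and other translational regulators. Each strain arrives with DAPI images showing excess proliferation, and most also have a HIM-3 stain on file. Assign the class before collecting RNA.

1. Treat a blank HIM-3 stain as unresolved. In gld-1 gls-1, HIM-3 is undetectable although cells enter meiosis, so this stain alone could put an entire strain in the wrong class. The cause is unknown and the evidence covers one allele combination. Test each genotype, since even close relatives can differ.

2. Dissect about 24 hours after mid-L4 and stain with anti-phospho-SUN-1 (pSUN-1), anti-REC-8 and DAPI. The antibody must be phospho-specific because SUN-1 is also present before meiosis. Test HIM-3 too in new genotypes, in a separate batch if needed.

3. Scan from the distal tip for a strong drop in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei. Expect some REC-8 to remain, because it stays on meiotic chromosomes.

4. Score entry when nuclei past that boundary have pSUN-1 at their envelopes, with or without HIM-3. Isolated stained nuclei do not count, since dividing cells can stain. Do not demand pachytene or gametes, because cells may abandon meiosis earlier.

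5. Score no entry only when nucleoplasmic REC-8 persists throughout and both meiotic morphology and meiotic markers are absent. If REC-8 and morphology suggest entry but a marker is missing, try an independent marker before deciding.

6. Stain wild type to verify the antibodies, and use GLH-2 to verify penetration in the mutant. Neither proves that the mutant expresses your marker, so agreement among readouts is the deciding check.

7. Use gld-3 nos-3 as the negative control. Avoid gld-2 gld-1, because you should expect some entry in more than half of its germ lines.

8. Record the positive fraction and the markers used, so that others can judge the classification. HIM-3, REC-8 and DAPI suffice wherever all three agree. A positive score establishes entry only. Normal axis assembly, completed meiosis and a return to mitosis each need separate evidence.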